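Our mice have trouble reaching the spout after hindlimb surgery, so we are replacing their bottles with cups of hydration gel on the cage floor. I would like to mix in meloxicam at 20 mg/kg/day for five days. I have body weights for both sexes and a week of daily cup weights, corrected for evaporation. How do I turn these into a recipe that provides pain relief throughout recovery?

A recipe based on those weights could deliver the intended total while leaving afternoons uncovered and making the mice ill. They eat and drink chiefly after dark, and eliminate meloxicam with a half-life near 2.3 hours. Using 0.5^(hours ÷ 2.3), an eight-hour pause leaves about 9%. With medicated water, daytime levels drop below the estimated therapeutic range, and five days at your dose can cause gut inflammation and even peritonitis, with females at greater risk. Gel needs its own evidence, but you cannot assume it solves either problem.

Agree on another drug with your veterinarian. Carprofen has better support in water, though you must verify it in gel and for this operation. Provide separate analgesia through surgery and early recovery.

Before relying on the gel, weigh cups at both light changes. Collect plasma at those same times, near the start and end of treatment, in males and females. Check the stomach and small intestine microscopically. Include medicated mice without surgery, so that any drug effect on grip or running is not read as limb pain.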